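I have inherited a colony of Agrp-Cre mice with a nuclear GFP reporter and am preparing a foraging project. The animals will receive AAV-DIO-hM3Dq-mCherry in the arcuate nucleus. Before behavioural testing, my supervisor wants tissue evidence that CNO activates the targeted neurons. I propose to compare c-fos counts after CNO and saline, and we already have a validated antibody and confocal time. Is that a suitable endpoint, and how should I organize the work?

Yes, c-fos is suitable. It becomes a poor endpoint when AgRP neurons carry a Gs-coupled DREADD, which can phosphorylate CREB and promote feeding without detectable c-fos induction. Your receptor is hM3Dq, which signals through Gq, depolarizes these neurons and induces c-fos robustly. Go ahead with the standard plan.

1. Allow about three weeks for expression. Accustom the mice to handling and injections during the final days to limit stress-related staining.
2. Randomize receptor-expressing mice to CNO or saline. Also give CNO to mice lacking the receptor, which will reveal effects of the drug alone.
3. Run the experiment shortly after lights-on in mice that have had free access to food. Fasting activates AgRP neurons and would raise your baseline.
4. Give 1 mg/kg CNO intraperitoneally, remove food from every group so that eating does not differ, and perfuse two hours later.
5. Stain matched arcuate sections for c-fos and mCherry, with all groups represented in each batch. Judge targeting from mCherry using criteria written in advance.
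6. Keep confocal settings constant and count blind to treatment. Each mouse contributes one value, calculated as 100 × (cells with both c-fos and GFP) / (GFP cells).
7. Estimate the treatment difference, Δ, and the standard deviation among mice, σ, from a small pilot. Expect a difference of tens of percentage points. About 16(σ/Δ)² + 1 mice per group gives 80% power at a two-sided 5% significance level. Add a few animals to cover missed injections.
8. Report the difference from each control with its confidence interval. In the behavioural cohort, confirm that CNO prompts eating within the first hours.

A clear c-fos increase over both controls validates the preparation. If there is none, take that seriously and check expression, drug delivery and staining before you begin the foraging tests.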